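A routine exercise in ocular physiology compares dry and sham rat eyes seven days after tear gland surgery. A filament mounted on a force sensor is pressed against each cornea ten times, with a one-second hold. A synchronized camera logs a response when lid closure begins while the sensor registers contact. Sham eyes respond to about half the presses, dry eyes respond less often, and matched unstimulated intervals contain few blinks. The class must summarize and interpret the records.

Blink totals become ambiguous when they include closures that start after the filament lifts, since frequent release blinks can make a poorly responding eye appear hypersensitive. This apparatus logs only closures beginning during contact, so release blinks cannot have entered its totals.

The ordinary analysis is sound. Divide each eye's logged responses by its valid presses, multiply by 100, and compare the conditions, pairing eyes from the same rat. A reliably lower percentage in the dry eyes indicates a reduced response to pressure at this force and time point.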